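Can a broken protein do more harm than a missing one?

A protease in Bacillus subtilis is built from rings of subunits. A mutant subunit that cannot finish assembly still joins normal ones and locks them into useless rings. One faulty gene copy can therefore defeat several good ones.

Cadherin lets migrating neurons grip their neighbours. An added version without its adhesive region can halt migration, probably because its inner tail takes partners from the native protein. Both proteins have lost their function while keeping some contacts.

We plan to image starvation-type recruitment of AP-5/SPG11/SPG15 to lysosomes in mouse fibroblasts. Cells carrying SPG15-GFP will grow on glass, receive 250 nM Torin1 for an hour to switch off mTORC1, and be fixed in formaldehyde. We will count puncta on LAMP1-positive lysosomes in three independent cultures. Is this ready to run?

The plan disables a protein but leaves it in the cell, where its remaining contacts could deny others a partner.

| Case | Disabled part | What it holds | What loses out |
|---|---|---|---|
| Protease | Mutant subunit | Normal subunits | Active enzyme |
| Neuron | Truncated cadherin | Tail partners, probably | Native cadherin |
| Fibroblast | Inhibited mTORC1 | Lysosomal Rag GTPases, possibly | Perhaps SPG15 |

The intended stimulus might therefore remove puncta, suggesting wrongly that fibroblasts lack the response. Unlike the cadherin, there is no construct to redesign here, so the treatment must change.

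In HeLa cells, starvation releases mTORC1 and recruits the complex. An hour of mTOR inhibitor traps mTORC1 on lysosomes and drives the complex below its fed level, possibly by exclusion. In fibroblasts this is a suspicion, so run a pilot first. Compare an hour of vehicle, starvation, 250 nM Torin1 and 200 ng/ml rapamycin, staining for mTOR as well. If the drugs keep mTOR punctate while SPG15 disperses, use starvation as the stimulus, provided that it raises the count.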